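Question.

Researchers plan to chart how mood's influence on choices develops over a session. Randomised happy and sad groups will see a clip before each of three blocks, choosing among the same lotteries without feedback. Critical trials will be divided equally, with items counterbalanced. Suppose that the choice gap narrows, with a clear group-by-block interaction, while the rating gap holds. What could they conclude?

Model answer. The design renews a manipulation, and later applications often do less than the first. Repeated clips can maintain reported mood while losing influence over choices. This misleads when blocks are averaged to represent the initial effect, which may then be understated by a third to a half.

Here, however, change over the session is the quantity sought, and the blocks are compared with one another. Measuring a time course requires critical trials throughout, so equal division is appropriate. Counterbalancing also excludes the explanation that later items were simply less sensitive.

They can conclude that the effect on choices declined during the session although the rated difference persisted, without claiming to know why. They should keep the schedule and report each block's contrast alongside the interaction.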